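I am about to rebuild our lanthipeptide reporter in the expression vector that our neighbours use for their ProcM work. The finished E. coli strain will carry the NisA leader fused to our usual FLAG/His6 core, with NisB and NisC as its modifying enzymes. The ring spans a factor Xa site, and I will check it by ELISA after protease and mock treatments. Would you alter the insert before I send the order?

I would leave the insert as it is. The tag becomes a problem when this reporter is modified by ProcM, where FLAG gives no resistant product and HA is needed to get detectable cyclization. You are only borrowing the vector. Your peptide will still be modified by NisBC through the NisA leader, and that combination makes the FLAG/His6 reporter largely resistant. Order it with FLAG, confirm a good undigested signal, and calculate resistance as usual, as 100 times the digested signal divided by the mock-digested signal.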